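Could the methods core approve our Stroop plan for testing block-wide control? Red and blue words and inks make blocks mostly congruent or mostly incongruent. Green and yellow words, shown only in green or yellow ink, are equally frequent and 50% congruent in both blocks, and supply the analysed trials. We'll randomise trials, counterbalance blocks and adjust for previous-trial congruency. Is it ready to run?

Comparing a derived score across conditions is risky if another input differs too. Calcium imaging estimates of how neural activity propagates, for instance, can separate groups merely because fewer neurons were recorded in one.

The Stroop counterpart is that a word retrieves its latest response, even several trials later. Unequal rates of matching responses can then mimic control despite previous-trial adjustment. Reports are mixed, so check any design for that imbalance.

Yours has none. A green or yellow word requires the same response as last time on half its trials, congruent or incongruent, in either block. Any benefit therefore cancels from the interaction. Run it as planned, and test congruency by block on those words.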